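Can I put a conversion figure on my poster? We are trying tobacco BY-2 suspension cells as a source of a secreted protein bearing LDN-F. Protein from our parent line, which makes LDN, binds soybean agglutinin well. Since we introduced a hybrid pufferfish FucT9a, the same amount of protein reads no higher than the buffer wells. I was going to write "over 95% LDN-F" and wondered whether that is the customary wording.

Leave the number off until you have spectra. An antenna with no GalNAc gives the same blank well as LDN-F. In Nicotiana benthamiana, your enzyme makes limited LDN-F and a good deal of fucosylated terminal GlcNAc. That knowledge rests on one carrier protein, so your cells need their own check.

Start with an anti-LDN-F blot beside the parent line. Faint staining points toward side products, although even a clear band gives no percentage.

Then release the glycans with PNGase A and label them with anthranilic acid. Take negative-mode spectra before and after treatment with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase, which strip unfucosylated antennae. The parent sample should digest completely. On a core with xylose and fucose, surviving single LDN-F lies near m/z 1860 and fucosylated GlcNAc near 1657. Divide each intensity by the summed glycan intensity after digestion, and show both estimates on the poster.

If LDN-F turns out low, try Schistosoma mansoni FucTD or FucTE. They also suppress lectin binding, but in leaves they yield mostly LDN-F without detectable fucosylated terminal GlcNAc.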